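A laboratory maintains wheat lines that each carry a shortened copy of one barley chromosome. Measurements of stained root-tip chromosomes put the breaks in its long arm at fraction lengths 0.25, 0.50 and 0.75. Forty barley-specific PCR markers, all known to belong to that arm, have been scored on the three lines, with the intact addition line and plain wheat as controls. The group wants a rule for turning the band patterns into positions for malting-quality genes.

The breakpoints here were measured on one chromosome, but the PCR template was extracted from the whole genome. The two measurements agree only if everything beyond each break has actually left the plant.

Let a marker lie at position x, and let a line break at b. Let R be the set of positions beyond b that survive elsewhere, for example on a wheat chromosome. With a working assay, a band appears if x < b or if x belongs to R.

Absence therefore implies x > b. Presence implies x < b only when R is empty. Replication leaves R unchanged, and neither control reveals it.

Now take two lines with b1 < b2. A marker absent from the second has x > b2, and hence x > b1. It must be absent from the first unless it belongs to that line's R. Losses should therefore be nested, which gives the procedure.

1. Order the lines as 0.25, 0.50, 0.75.
2. Score several known distal markers spread along the arm, since a single one may fall outside R.
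3. Find and retest markers that are present in a shorter arm but absent from a longer one.
4. If one line reproducibly gives several such results, drop its boundary and check its records for other aberrations.
5. Bin with the consistent lines. If the 0.50 line is dropped, presence in both remaining lines means 0–0.25, presence in the 0.75 line alone means 0.25–0.75, and absence from both means 0.75–1.00. If all three nest, keep all three boundaries.
6. Confirm broad agreement with barley linkage positions.

Wheat 1AL6 illustrates the danger. Although listed at 0.56, it retains some markers that 1AL3 (0.61) lacks, so 1AL is binned with 1AL3 and 1AL1 (0.17) instead. That evidence is limited and the mechanism unproven. Whether any barley stock behaves similarly must be learned from step 3.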